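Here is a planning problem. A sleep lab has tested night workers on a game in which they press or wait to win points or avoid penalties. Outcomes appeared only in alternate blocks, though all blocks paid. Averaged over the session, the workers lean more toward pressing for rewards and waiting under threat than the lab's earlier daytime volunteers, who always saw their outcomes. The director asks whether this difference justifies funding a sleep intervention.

Before spending anything, ask what the procedure alone would predict. Removing feedback can enlarge measured Pavlovian bias by something like two-fifths. With half the blocks affected, the session average could be about a fifth higher in otherwise identical people. Good overall accuracy offers no reassurance. Pressing drops mostly under threat, and the extra correct waits can outnumber the missed presses.

So rebuild the comparison. From each person's accuracies, calculate (go-to-win − go-to-avoid) + (nogo-to-avoid − nogo-to-win), separately by block type. Compare the groups using feedback blocks only, matching practice as closely as you can.

Then estimate the increase within the workers, adjusting for block number, because our rough figure is uncertain and may not transfer to them. Inspect each of the four conditions. Diminished perceived control and more cautious responding are both candidates, and neither requires a sleep problem.

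If the group gap disappears, these data give the director little reason to intervene. If it remains, confirm it with daytime workers on the identical schedule of blocks.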